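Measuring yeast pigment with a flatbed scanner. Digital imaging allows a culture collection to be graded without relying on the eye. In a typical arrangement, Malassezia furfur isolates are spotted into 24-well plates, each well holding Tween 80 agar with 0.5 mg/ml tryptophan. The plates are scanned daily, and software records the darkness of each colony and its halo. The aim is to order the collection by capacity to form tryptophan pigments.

Sorting directly by darkness is customary, but the scanner cannot detect capacity that the medium leaves unexpressed. Competent strains may barely colour Tween 80 agar at this concentration, because pigmentation reflects strain, carbon and inorganic sulfur in addition to nitrogen.

Fill the wells instead with peptone-free mDixon agar, supplying 0, 0.1, 0.25 or 0.5 mg/ml tryptophan. Correct for uninoculated wells, and rank unsaturated readings against each isolate's tryptophan-free well. Before assigning a low grade, repeat the scans for about ten days on a glucose, salts and lipid base containing sulfate.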